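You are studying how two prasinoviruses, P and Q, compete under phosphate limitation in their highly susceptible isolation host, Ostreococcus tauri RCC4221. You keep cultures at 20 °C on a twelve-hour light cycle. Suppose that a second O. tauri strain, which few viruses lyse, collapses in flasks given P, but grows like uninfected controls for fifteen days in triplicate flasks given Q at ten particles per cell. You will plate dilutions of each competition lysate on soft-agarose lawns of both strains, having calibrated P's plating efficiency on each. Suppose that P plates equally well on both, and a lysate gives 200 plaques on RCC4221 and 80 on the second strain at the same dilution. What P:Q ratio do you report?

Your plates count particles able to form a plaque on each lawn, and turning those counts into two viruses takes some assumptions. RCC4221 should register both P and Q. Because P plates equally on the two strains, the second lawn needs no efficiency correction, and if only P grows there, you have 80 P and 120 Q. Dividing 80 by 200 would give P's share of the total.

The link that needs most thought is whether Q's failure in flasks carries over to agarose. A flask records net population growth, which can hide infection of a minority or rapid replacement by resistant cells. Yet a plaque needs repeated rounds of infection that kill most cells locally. Few viruses lyse this second strain, so it has some barrier to infection, but you don't know whether that barrier is absolute. Would it hold in cells immobilised in agarose, with released viruses staying beside them? The flasks never tested those conditions, and your plate calibration covered only P.

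Logic exposes the gap but cannot size it. From experimental evidence on Ostreococcus, though not much of it, poorly susceptible strains are known to be cleared on plates fairly often by viruses that leave their liquid cultures growing, even at high doses. Why is unresolved. If Q behaves that way, each plaque it makes is both credited to P and taken from Q. At a quarter of its normal efficiency, the true split would be 40 to 160, and your two counts would look exactly the same.

Withhold the ratio for now, because there is a substantial risk that some of the 80 plaques are Q. Titrate pure Q on both lawns under your assay conditions first, and accept the subtraction only if plaques on the second strain are negligible.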